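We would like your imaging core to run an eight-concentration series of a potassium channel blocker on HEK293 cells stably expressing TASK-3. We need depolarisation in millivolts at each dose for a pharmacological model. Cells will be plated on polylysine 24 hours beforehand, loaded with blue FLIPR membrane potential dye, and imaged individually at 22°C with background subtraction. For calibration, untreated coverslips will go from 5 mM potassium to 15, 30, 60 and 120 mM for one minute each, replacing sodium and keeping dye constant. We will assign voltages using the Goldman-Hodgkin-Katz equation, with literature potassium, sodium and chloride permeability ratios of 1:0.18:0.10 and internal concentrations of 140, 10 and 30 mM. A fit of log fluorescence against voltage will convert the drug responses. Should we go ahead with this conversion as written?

What does the calibration actually measure? It gives fluorescence at each potassium concentration. The millivolts come entirely from the assumed permeabilities, so I need those to describe these cells.

Do they? Assuming external sodium of 145 mM and chloride of 150 mM, I get a resting voltage of 25.4 × ln[(5 + 26.1 + 3)/(140 + 1.8 + 15)], or about −39 mV. That is plausible for ordinary HEK293 cells. But abundant TASK-3 should pull the membrane towards the potassium equilibrium potential, 25.4 × ln(5/140), or about −85 mV.

Would the error cancel when I subtract baseline? At 120 mM potassium, the proposed ratios give 25.4 × ln[(120 + 5.4 + 3)/156.8], or −5 mV, while a potassium-selective membrane gives 25.4 × ln(120/140), or −4 mV. The assigned span is therefore 39 − 5 = 34 mV, whereas the real one could approach 85 − 4 = 81 mV. The scale itself could be compressed more than twofold, even with a smooth fit.

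Could the optics be the larger problem? Dye is constant, background is subtracted, and a minute should suffice for a dye responding in seconds. Does blocking TASK-3 invalidate a curve from untreated cells? No, because the dye follows voltage whichever conductance sets it, provided the compound does not itself alter fluorescence.

So would I go ahead? Not with this conversion. I would keep the imaging but replace the calculated voltages with perforated-patch current-clamp measurements on dye-loaded sister coverslips, using the same five solutions at 22°C. I would also check the highest drug dose on parental cells for signals unrelated to TASK-3. I am fairly confident that the written method would underestimate depolarisation, although by how much depends on this line's unmeasured resting potential.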